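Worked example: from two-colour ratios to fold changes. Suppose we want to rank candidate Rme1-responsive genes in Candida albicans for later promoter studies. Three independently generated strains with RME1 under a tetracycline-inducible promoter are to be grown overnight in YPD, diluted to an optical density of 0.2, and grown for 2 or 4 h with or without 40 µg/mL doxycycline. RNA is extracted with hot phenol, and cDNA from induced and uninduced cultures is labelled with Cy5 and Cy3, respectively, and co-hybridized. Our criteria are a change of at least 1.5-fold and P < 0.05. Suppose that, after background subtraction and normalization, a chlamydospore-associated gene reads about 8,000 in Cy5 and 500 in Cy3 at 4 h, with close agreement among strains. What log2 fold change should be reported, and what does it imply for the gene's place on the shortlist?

The induced-to-uninduced ratio is 8,000/500, or 16. On a typical 16-bit scanner, 8,000 is about an eighth of the ceiling, so saturation is unlikely. The denominator is more sensitive, but even a background error of 200 would leave the ratio between about 11 and 27. Gene-specific dye bias, usually below twofold, is far short of the more than tenfold error needed to lose the 1.5-fold threshold.

Nutrient exhaustion is also unlikely. At a rough doubling time of 90 minutes, the cultures reach an optical density near 1.3 by 4 h, well short of saturation in YPD.

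Doxycycline, at roughly 80–90 µM, is present only in the induced culture and can affect iron availability and mitochondrial function. It would have to produce almost the entire response to disqualify this gene, which is much less plausible for a chlamydospore-associated transcript than induction by Rme1. A treated parental strain would settle that during follow-up.

The reported log2 fold change should be +4, against a threshold of about 0.58. With close agreement among strains, it should pass the significance criterion and rank high on the shortlist, leaving direct regulation for the promoter studies to establish.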